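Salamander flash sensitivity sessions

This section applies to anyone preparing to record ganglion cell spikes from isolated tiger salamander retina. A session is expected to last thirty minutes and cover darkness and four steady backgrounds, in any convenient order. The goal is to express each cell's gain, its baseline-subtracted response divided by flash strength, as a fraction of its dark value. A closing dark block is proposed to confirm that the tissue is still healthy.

Dark gain depends on earlier light in On parasol cells of isolated peripheral macaque retina, where it starts slightly below peak gain and rises after backgrounds. Whether salamander cells share this behavior is unsettled. If they do, the closing block would mix light history with tissue health.

1. Record darkness first, since the order costs nothing.
2. Before trusting later dark blocks, measure fresh tissue twice, thirty dark minutes apart, to isolate the effect of time. Keep two or three flash strengths fixed so that nonlinear responses cannot distort comparisons.
3. Record a dim reference, the backgrounds, the reference again and darkness again, to expose any effect of light. The macaque reference, 0.05 photoisomerizations per rod per second, is a starting value to test.
4. If only dark gain changes beyond trial scatter, and only after light, try normalizing to the initial dark data and monitoring the reference.
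5. If the reference or unexposed dark gain changes, suspect drift or incomplete recovery. Wait, retest, and reject persistent shifts.
6. If everything repeats, keep the closing dark check.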